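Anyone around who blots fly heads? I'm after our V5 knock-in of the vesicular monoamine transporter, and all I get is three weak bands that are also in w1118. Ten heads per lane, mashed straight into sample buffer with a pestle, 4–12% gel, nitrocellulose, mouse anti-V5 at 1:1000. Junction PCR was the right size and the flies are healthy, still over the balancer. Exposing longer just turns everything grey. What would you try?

Are you boiling the samples? If so, that's my first suspect, because VMAT has twelve transmembrane segments and can aggregate with heat. The three bands shared with w1118 are background, so longer exposures won't help.

I'd work through it in this order:

1. Skip the boil. Homogenise fresh heads in reducing sample buffer with 2% SDS and protease inhibitors, then spin out the cuticle. Leave half at room temperature for 15 minutes and treat the other half as usual. Do this even if you only warm to 37°C, which is occasionally enough to lose a very hydrophobic protein. Transfer with the wells attached, and look for a broad band around 55 to 80 kDa that is absent from w1118.
2. Check detection on that same blot with any known V5 protein. If it's weak, try fresh secondary or another anti-V5. Use Ponceau to check transfer, and a fresh 5% milk block and longer washes to reduce the grey.
3. Enrich if the control is bright but VMAT is missing, or if your samples already stay at room temperature. You have one tagged copy expressed in relatively few cells. Homogenise 100 to 200 heads in cold detergent-free buffer, clear at 1,000 × g for 10 minutes, then pellet membranes at 100,000 × g for an hour and load 20 to 30 µg. Alternatively, extract in 1% DDM and pull down with V5 beads. Freezing flies in liquid nitrogen, vortexing and sieving gets you the heads quickly.
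4. Sequence across the tag and both junctions, since a correctly sized PCR product can hide a frameshift. I'd send that off now. Check which isoform you tagged too, as neuronal VMAT-A and glial VMAT-B have different C termini. Healthy balanced flies tell you little because the balancer supplies normal VMAT, so use homozygotes if any appear.

If it's still blank, stain adult brains for V5 alongside w1118, with tyrosine hydroxylase to mark the dopamine neurons. Signal in the expected cells means the line works and the blot is the problem. If there's none, check the tagged transcript by RT-PCR and try an independent line.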